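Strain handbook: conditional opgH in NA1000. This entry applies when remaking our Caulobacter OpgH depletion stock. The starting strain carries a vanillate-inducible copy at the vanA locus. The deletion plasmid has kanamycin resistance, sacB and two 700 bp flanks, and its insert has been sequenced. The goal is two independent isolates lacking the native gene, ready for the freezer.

1. Prepare M2G broth and plates with 0.5 mM vanillate. This choice matters most, because construction can fail in our usual PYE even though the completed strain grows normally there with inducer. PYE's low osmolarity is the suspected cause, but that is unproven.
2. Use this medium for recovery, kanamycin selection, outgrowth, sucrose counterselection and patching, since the vulnerable stage has not been identified.
3. Give each plating three to five days at 30°C, because growth on minimal medium is slow.
4. Test about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the flanks. If all are wild type, review the medium and the inducible copy before picking more, because extra PCRs cannot rescue a yield near zero.
5. Spot dilutions with and without vanillate, and inspect the cells. A true depletion strain looks normal when induced and dies without inducer, even on M2G.
6. Label the frozen stocks "M2G plus vanillate for all transformations." Either medium with inducer serves for routine culture, but the restriction returns whenever another construct goes in.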